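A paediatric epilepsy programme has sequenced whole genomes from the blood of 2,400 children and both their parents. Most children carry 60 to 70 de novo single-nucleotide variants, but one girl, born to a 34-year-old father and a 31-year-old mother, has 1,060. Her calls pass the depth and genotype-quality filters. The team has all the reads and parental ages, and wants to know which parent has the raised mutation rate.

**1. The usual approach is to validate the variants in the child and phase them. Why does that fall short?**

Inherited variants pass the same checks. If a clone with a deletion dominates one parent's blood, alleles on the lost haplotype almost disappear from that parent's reads, while depth can remain acceptable. A daughter who inherits that haplotype seems to have hundreds of new mutations. They have allele fractions near 0.5, appear in her saliva and phase to one parent.

**2. What should the team do first?**

Confirm the outlier with an identity-link negative binomial model: expected count = b0 + b1 × paternal age + b2 × maternal age. Test studentized residuals against a t distribution with 2,397 degrees of freedom at P < 0.05/2,400.

Then make the decisive check by plotting her calls along the chromosomes. True hypermutation is scattered, whereas a parental deletion produces one pile. Within any pile, compare each parent's heterozygous-to-homozygous ratio with other samples. Look for missing heterozygosity and stray alternate reads in the same parent, including at rejected calls. Low depth suggests deletion, but normal depth leaves copy-neutral loss possible.

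If unsure, test another tissue from that parent, which should be heterozygous. Many calls should also be known polymorphisms, unless the pipeline removed those.

**3. When can they draw conclusions about the germline?**

They should first mask any such region and recount. If the remainder suits parents of 34 and 31, neither shows evidence of a raised rate. They should then drop artifactual and poor-quality trios and refit, since huge counts can conceal real outliers.

Only dispersed excesses merit interpretation. A significant departure from the usual 77% paternal share, with the excess coming from one parent, prompts a review of signatures, preconception chemotherapy and biallelic repair defects. Balanced phasing with extra allele fractions below 0.4 suggests postzygotic mutation.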